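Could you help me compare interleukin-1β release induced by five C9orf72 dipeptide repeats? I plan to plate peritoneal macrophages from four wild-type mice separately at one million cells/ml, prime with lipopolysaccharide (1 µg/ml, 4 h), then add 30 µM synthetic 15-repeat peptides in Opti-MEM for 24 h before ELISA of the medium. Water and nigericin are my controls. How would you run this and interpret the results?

Each mouse is one biological replicate, so split its cells across all seven conditions in duplicate or triplicate. Wash off non-adherent cells, prime, and change to Opti-MEM containing GA, GP, GR, PA or PR, matching the water volume throughout. Add nigericin, at about 10 µM, for only the final hour. Clear the supernatants by centrifugation and dilute them into the ELISA's range.

Average the wells, then analyse log concentrations by repeated-measures ANOVA, using Dunnett's test against water or Tukey's if you want to compare peptides with each other. Water should give little release and nigericin a large amount, confirming that the cells were primed and responsive.

Arginine-rich GR and PR can be toxic, and dying cells leak pro-interleukin-1β that some ELISAs detect. Save medium for lactate dehydrogenase and a blot for the mature 17 kDa form, and use MCC950 later if you want to attribute a hit to NLRP3.

A peptide that consistently exceeds water across the four mice induces interleukin-1β release, and the fold increases rank the five at this dose and repeat length.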